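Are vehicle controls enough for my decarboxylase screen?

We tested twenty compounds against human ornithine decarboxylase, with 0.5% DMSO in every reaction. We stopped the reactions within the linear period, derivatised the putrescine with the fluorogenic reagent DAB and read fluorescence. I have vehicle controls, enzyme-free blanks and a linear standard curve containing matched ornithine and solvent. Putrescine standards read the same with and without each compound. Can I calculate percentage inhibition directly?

Yes, you can. That much DMSO is a problem when putrescine is detected by displacement of DSMI from cucurbit[6]uril, because the solvent competes for the host and erases most of the window. You used DAB, which forms a fluorescent product by reacting with putrescine, so there is no host for DMSO to occupy. Evidence on DAB's upper solvent limit is sparse, but your matched standards already show that it works at your concentration.

Subtract the appropriate enzyme-free blank from each reading and convert the result to putrescine using your blank-corrected curve. Check that the samples lie within its range. Then calculate percentage inhibition as 100 × (1 − product with compound/mean product with vehicle). In this assay, lower fluorescence means less product and stronger inhibition.

The vehicle reactions are the right reference because they share any effect of DMSO on the enzyme, and your compound-containing standards address interference with detection. Report the variation between replicates, and take the promising compounds on to dose-response curves with the same protocol.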